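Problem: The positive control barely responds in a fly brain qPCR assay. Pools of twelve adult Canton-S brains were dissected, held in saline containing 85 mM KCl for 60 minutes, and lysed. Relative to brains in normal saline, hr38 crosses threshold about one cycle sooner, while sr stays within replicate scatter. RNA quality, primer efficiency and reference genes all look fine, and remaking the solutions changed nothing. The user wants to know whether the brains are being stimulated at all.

Likely cause: The harvest was early. KCl induces these genes more slowly than optogenetic or thermogenetic firing, so shifts this small are expected at one hour despite successful depolarization.

Remedy: Keep brains continuously in 85–90 mM KCl for 90 minutes, with NaCl reduced equally, and lyse immediately. Include time-matched saline and freshly dissected controls, and judge the response mainly by hr38.

If it remains weak: The peak time is uncertain, so compare 60, 90 and 120 minutes. Take the earliest harvest at which hr38 clearly exceeds controls and heat-shock transcripts no longer dominate.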